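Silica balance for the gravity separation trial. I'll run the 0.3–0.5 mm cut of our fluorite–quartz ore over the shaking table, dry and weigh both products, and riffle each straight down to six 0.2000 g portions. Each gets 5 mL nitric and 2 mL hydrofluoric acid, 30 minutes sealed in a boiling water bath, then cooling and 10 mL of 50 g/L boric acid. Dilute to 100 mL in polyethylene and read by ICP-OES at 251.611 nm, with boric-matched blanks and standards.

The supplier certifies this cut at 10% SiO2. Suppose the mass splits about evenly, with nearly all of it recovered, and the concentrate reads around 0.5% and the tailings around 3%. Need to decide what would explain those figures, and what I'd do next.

With an even split, my products average 1.75% SiO2 against a certified 10%. Nearly all the mass came back, so table losses can't plausibly explain why over four fifths of the silica is missing. That points me to the analysis.

Could silicon escape as SiF4? I digest sealed and cool before opening, and excess aqueous HF holds it as fluorosilicate, so a loss that large is unlikely. My 8 mmol of boric acid also can't bind all of roughly 55 mmol of HF, but attack on any quartz in the instrument would add silicon, which is the wrong direction.

What about dissolution? I have ample HF, but I'm riffling straight to analytical portions without grinding, so the acid meets whole quartz grains 300 to 500 µm across. Crystalline quartz etches slowly from its surface. Complete digestion would require the surface to retreat 150 to 250 µm in half an hour, whereas I'd roughly expect micrometres to a few tens of micrometres in this bath. Removing just 12 µm from a 400 µm grain dissolves about 17% of it, almost exactly my apparent recovery. Blanks and dissolved standards would look perfect throughout.

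My likeliest explanation is therefore undissolved quartz, making both readings much too low. The table probably did send quartz to the tailings, but I can't report a 0.5% concentrate or safely scale it up, because grain size and exposure may differ between products. I'd inspect the digests for gritty residue, pulverize a representative split of tens of grams of each product and the feed to below about 75 µm in a silica-free mill, and only then take 0.2000 g portions. I'd confirm the digestion against alkaline fusion or a certified fluorspar, and judge the separation once the feed and the mass-weighted products both come to about 10%.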